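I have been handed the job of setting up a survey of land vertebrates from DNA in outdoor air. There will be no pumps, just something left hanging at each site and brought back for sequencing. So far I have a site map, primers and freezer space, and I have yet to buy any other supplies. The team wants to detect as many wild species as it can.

My first thought is glue or grease, but what I need is DNA that amplifies. Adhesive plate seals give stubborn non-specific bands, so they are out. Dry sterile cotton with DNeasy Blood & Tissue should find roughly double the taxa of paraffin gauze. That lead can vanish with another kit, so I must buy the two together.

I'll hang more than twelve 7.5 cm squares per site on decontaminated steel rings for two days, then freeze them at −20°C. Each gets lysed whole for an hour, without beads, and eluted twice in 50 µL, with five minutes' standing before the first spin.

I need both general vertebrate primers and mammal primers with a human blocker. I'll start at 40 cycles, get the bands clean, and pool triplicates. My yardsticks will be wild taxa per collector and whether accumulation curves flatten, since livestock reads and DNA yield could flatter a poor workflow.

The evidence is slim and doesn't separate material from size or mount. I'll pilot matched collectors side by side, randomising the extraction method.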